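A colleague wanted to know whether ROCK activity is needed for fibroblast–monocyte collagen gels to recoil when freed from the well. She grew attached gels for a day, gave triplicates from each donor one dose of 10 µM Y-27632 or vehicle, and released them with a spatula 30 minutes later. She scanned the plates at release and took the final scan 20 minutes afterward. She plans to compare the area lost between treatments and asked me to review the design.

A single dose can mislead when contraction develops over days, because a drug added at casting may not cover signaling that matters later. Such assays need separate early and delayed additions. Here, only 50 minutes separate dosing from the last scan, and the cells were drug-free until just before release. The inhibitor is applied directly to the event she is asking about, with no long lag to cover. Her single pretreatment is appropriate. She should calculate 100 × (area at release − final area) / area at release and compare paired donor means as planned.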